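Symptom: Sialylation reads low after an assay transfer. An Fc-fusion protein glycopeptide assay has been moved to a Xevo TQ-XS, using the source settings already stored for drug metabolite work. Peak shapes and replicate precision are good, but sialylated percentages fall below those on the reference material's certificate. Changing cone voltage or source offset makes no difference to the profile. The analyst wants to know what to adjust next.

A glycopeptide that loses sialic acid after leaving the column appears in the smaller glycoform's channel at the parent's retention time. On StepWave instruments, this loss can occur as the spray forms and dries, so it may persist at every cone and offset setting you tried.

Diagnosis: Inject a pure sialylated glycopeptide, or resolve the native smaller form chromatographically. Integrate the parent (P) and the coeluting form with one less sialic acid (D). The fragmented fraction is F = D/(D + P).

Remedy: Run all eight high and low combinations of desolvation temperature, desolvation gas flow and capillary voltage, plus repeated center points. Include conditions around 350–450 °C, 400 L/h and 3 kV. Model F and parent area, then pick a region where F is minimal and sensitivity is sufficient. Less heat and gas should help most, with capillary voltage contributing less. If faster LC flow demands extra gas, measure F after each increase.

Limits: Support for this behavior comes from the TQ-S alone. Screen cone and offset against F on your instrument, and tune them for sensitivity if it stays level.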